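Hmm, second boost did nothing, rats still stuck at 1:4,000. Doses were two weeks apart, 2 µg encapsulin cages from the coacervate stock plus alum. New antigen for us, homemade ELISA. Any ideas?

My best bet is that 2 µg is too little, with boosts too close together. I would work through these, checking the ELISA and stock before dosing again:

1. Rest the rats four to six weeks, boost with 10 to 25 µg if your protocol allows, and bleed 10 to 14 days later.
2. The ELISA may be hiding a rise. Run preimmune and both boost sera together on 1 to 2 µg/mL polymer-free cages. Overlapping boost curves, well above preimmune, support a real plateau.
3. The stock may be underdelivering, because coacervates settle. Even with intact cages, carried-over polymers may lower IgG by masking epitopes or competing for alum. Dissolve the stock with salt, isolate the cages by size exclusion, and check adsorption by running the alum supernatant on a gel. Interference is uncertain for encapsulin, so compare boosts with purified cages and stock at equal doses.

If titres still stall, switch to a squalene emulsion adjuvant.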